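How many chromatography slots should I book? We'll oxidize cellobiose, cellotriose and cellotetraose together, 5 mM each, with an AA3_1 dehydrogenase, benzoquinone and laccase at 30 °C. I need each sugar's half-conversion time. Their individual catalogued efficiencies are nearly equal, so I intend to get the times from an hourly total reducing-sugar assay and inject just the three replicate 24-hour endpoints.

Best answer: Your booking depends on dividing a total among competitors according to how each performs alone. If they behave differently together, a summed signal cannot tell you, and neither can an endpoint at which all have been used up.

You would be assigning one half-time to three sugars. Yet an AA3_1 enzyme with nearly equal constants can oxidize cellotetraose fastest in a mixture. This is unexplained and documented for only one enzyme, but if yours does it, your figure will be too late for cellotetraose and probably too early for cellobiose.

Similar efficiencies don't ensure that sugars disappear in step, so budget for following each sugar and acid in the actual reaction. Triplicates at 1, 3, 7 and 24 hours make 12 injections. The three single-sugar controls, at the same enzyme dose per reducing end, add 36. Book those 48, plus standards and a pilot to make sure that your times bracket each halfway point. Use hydrophilic interaction chromatography with light scattering detection and a quadratic calibration for each compound, and estimate each half-time from that sugar's own curve in the mixture.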